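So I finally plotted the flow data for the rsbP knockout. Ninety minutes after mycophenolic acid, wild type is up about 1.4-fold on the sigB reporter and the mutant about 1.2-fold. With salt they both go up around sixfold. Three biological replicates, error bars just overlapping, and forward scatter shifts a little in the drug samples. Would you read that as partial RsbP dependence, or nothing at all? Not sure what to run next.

I'd call it inconclusive, and my first suspect is that you sampled too early. Mycophenolic acid acts indirectly, by depleting guanine nucleotides, and the reporter can take around three hours to get halfway up, then stay high. Three replicates are unlikely to resolve 1.4 from 1.2. Salt shows that the reporter works, but it signals through RsbU, so it doesn't test RsbP.

Slowed growth and altered size could also be changing fluorescence per cell. Reanalyse your existing files using the same narrow forward scatter gate for drug and vehicle. If the increase disappears, size is the likely explanation. Check the histograms too, since a small responding subpopulation can hide in an average.

Next, run wild type, the rsbP mutant and a sigB deletion with drug or vehicle. Timing varies with dose and setup, so sample hourly from 0 to 8 hours, longer if still rising, and compare strains on the plateau. Keep cultures exponential by diluting into matching warm medium, since stationary phase itself activates SigB. Include reporter-free cells for autofluorescence and glucose starvation as an RsbP-dependent control, and confirm that your dose slows growth.

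If the sigB deletion rises as much as wild type, the effect is nonspecific. If it stays flat, the activation is real. Should the gap between wild type and rsbP remain small, compare them over about six replicates, testing log fold changes paired by day.

If flow remains ambiguous, measure ctc or gsiB by RT-qPCR over the same hours, which avoids the size and growth dilution problems. If that is flat too, I'd move on.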